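Whenever unlike components share one number, a pronounced change in one of them is weakened or erased by the others.

Fracture prediction offers an example. The Canadian FRAX calculator treats all previous fractures as one category, regardless of site or number. The extra danger following a painful spinal fracture is absorbed into the common estimate, and those patients receive too low a risk.

Biochemistry offers another. The enzyme Akt changes the makeup of a protein complex, but binds very few of its copies. Collecting all copies reveals no difference, whereas collecting Akt with its attached complexes exposes the effect.

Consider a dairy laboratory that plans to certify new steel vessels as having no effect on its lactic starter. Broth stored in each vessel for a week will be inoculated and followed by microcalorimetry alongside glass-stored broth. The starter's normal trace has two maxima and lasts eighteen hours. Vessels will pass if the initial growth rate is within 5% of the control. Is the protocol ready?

The verdict rests on one index for a process with several parts, any of which could change unseen. Like the fracture category, the initial rate lumps different conditions together, because a higher maximal rate can offset poorer nutrient saturation. The second phase, like the Akt-bound complexes, needs its own measurement. Whether anything from this steel affects it is unknown, but the test could pass a vessel that disturbs the starter.

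The protocol needs revision, because leached material could alter later metabolism, or shift two parameters in compensation, without changing early growth. Record all eighteen hours, or longer if growth is delayed, and plot heat flow against cumulative heat. Fit each phase for maximal rate and half-saturation constant, which expresses apparent nutrient affinity. Use replicate glass controls to establish normal scatter, and pass a vessel only if both parameters agree with the control in both phases.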